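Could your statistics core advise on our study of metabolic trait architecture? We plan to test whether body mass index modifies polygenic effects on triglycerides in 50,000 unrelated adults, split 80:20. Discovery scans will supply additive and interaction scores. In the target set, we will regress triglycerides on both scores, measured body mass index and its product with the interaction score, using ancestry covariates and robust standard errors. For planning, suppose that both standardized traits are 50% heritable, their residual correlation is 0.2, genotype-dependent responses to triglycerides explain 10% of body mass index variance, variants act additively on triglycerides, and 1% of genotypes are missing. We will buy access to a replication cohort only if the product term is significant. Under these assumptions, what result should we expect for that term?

If variants act additively on triglycerides, shouldn't I expect a null product term? That would follow if body mass index were an external exposure, but here it responds to triglycerides, and the strength of that response depends on genotype.

Can that masquerade as modification in the other direction? In people whose body mass index responds strongly, it is more informative about triglycerides. The slope of triglycerides on body mass index therefore varies with genotype, which is exactly what your product term tests.

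Would the split protect you? It prevents overfitting, but this dependence exists in both subsets, so discovery will learn it and the target will confirm it. Robust standard errors handle unequal variance, whereas this is a shift in the conditional mean. Ancestry covariates and main effects cannot absorb a varying slope, and 1% missingness should cost only a little precision.

Is the signal large enough to detect? With standardized, weakly correlated traits, I would expect the apparent interaction to explain a similar share of variance to the reverse one, roughly 10%. Discovery contains 0.8 × 50,000 = 40,000 people, giving an information term of 40,000 × 0.1 = 4,000. Assuming 60,000 independent genomic segments, the score captures about 4,000/(4,000 + 60,000) ≈ 6% of that signal. In the remaining 10,000 people, the test's noncentrality is about 10,000 × 0.1 × 0.06 = 60, so z ≈ √60 ≈ 7.7. Even a quarter of that noncentrality gives √(60/4) ≈ 3.9.

Would replication expose the problem? A cohort with the same biology should reproduce it.

I therefore expect a significant, positive product term even though body mass index does not causally modify any genetic effect on triglycerides. I am confident about the bias under your assumptions, and less sure of its size. I would not let significance alone trigger the purchase: first simulate this reverse model on your own genotypes, run the whole pipeline, and require a signal beyond what it produces.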